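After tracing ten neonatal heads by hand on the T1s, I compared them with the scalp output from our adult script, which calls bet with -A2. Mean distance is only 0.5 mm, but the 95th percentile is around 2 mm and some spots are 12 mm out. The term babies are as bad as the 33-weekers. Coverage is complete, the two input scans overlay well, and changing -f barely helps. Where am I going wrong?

Your main mistake is probably including the T2. The -A2 option gives betsurf both scans, which can substantially worsen the scalp in term and preterm babies alike, possibly because poorer scalp contrast on T2 pulls the fit off the edge. Check by rerunning with -A, which uses T1 only. Changing -f only alters the starting brain extraction.

Expect a better 95th percentile, though some large misses may remain. Betsurf relies on adult template registration and adult skull and scalp intensity profiles. Even at term those layers are very thin, so it can jump to the wrong edge locally, giving a good mean with large outliers.

To reduce those, I would replace the scalp step:

1. Map the errors onto the T1s with the background brightened. Errors confined to the ears, face or neck may reflect tracing conventions, so exclude those regions if you don't need them. Bulges onto padding need masking, while misses over clean vault skin implicate betsurf itself.
2. Apply N4 bias correction to the T1 and threshold head from air, using Otsu's method or starting at 10 to 20% of scalp intensity.
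3. Keep the largest component, close by 1 to 2 mm, and fill holes with the neck capped.
4. Mesh with marching cubes and light Taubin smoothing.
5. Tune on five tracings and test on the other five, alongside T1-only betsurf. Judge by the 95th percentile and maximum, aiming for roughly one voxel and under 3 mm respectively over the vault. Tracing on T1 may favour T1 methods.

If thresholding leaks, your ten tracings make a useful atlas set. Register them to each new head with ANTs and take a majority vote.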